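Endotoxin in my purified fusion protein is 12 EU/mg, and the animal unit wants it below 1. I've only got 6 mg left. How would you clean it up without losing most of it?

I'd try Triton X-114 washing on an affinity column if your protein has an Fc or His tag, because the protein stays bound while the endotoxin washes away. Pilot it with 0.5 mg, and keep the rest back until you know the recovery and clearance.

For an Fc fusion, use 0.5 to 1 mL of fresh protein A resin, scaled down for the pilot. At 4°C, wash with about 50 column volumes of PBS containing 0.1% Triton X-114, then at least 20 to 30 without detergent. Keep it cold, since the detergent clouds near room temperature. Elute at pH 3 to 3.5 straight into neutralizing Tris, and exchange into endotoxin-free dosing buffer. The same wash works on nickel resin with imidazole elution. Recovery of around 80% is a reasonable hope.

If it's untagged or acid-sensitive, use a small polylysine endotoxin removal spin column, near neutral pH with 150 to 400 mM NaCl to limit protein binding. Mix for an hour, collect, and rinse the resin to recover what's left. For a basic protein, flow-through on a Q membrane is another good choice, at a pH at least one unit below its pI. Either can also serve as a second step if the first falls short. I'd avoid Triton phase separation with so little material, and dialysis won't remove endotoxin.

Recontamination is an easy way to fail, so use certified pyrogen-free water and plastics, and clean any pump or tubing with 0.5 M NaOH for an hour before rinsing. Save every fraction until you've accounted for the protein.

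Test the final material after concentration and filtration, with a spike recovery control, because residual detergent can give falsely low endotoxin readings. Check SEC and activity too. It's also worth asking the animal unit whether their limit can be set per dose. The conventional limit is 5 EU/kg, so at 1 mg/kg you'd have some room, while above 5 mg/kg even 1 EU/mg exceeds it.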